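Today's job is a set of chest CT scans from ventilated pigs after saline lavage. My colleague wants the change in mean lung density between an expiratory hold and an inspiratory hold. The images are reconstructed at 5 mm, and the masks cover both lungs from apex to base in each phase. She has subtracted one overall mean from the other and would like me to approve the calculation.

Would motion make this fall conservative? It can in a fixed plane above a pig's diaphragm, where density climbs roughly 3 HU/mm towards the hila and inspiration brings denser lung into view. Reports of that gradient vary, so for a single slice I would measure it myself.

But her masks contain the entire lung both times. Tissue that slides caudally is still counted, leaving nothing to correct. I will check the segmentation as usual, keep inspiration minus expiration, and approve it as the whole-lung density change between holds.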